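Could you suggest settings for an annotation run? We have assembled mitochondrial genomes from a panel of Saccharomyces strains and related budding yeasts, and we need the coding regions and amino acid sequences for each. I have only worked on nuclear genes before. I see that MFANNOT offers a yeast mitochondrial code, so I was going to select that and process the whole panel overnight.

Treat finding the genes and translating them as two jobs. The yeast option, table 3, is poor at the first because MFANNOT then allows AUA as a start. That triplet abounds in the AT-rich DNA ahead of these genes, so many will begin too early without triggering any error.

For tonight's run, use `-g 4`, the mold mitochondrial code. It has the same stop codons and also reads UGA as tryptophan.

Tomorrow, splice the exons at those coordinates and translate the Saccharomyces sequences yourself with table 3. Throw away the program's proteins for those strains, since they carry leucine for threonine at CUN and isoleucine for methionine at AUA. Update the table number in exported files.

For the other species, establish the code with Codetta first. Threonine at CUN points to table 3, and leucine points to table 4. Some yeasts seem to reassign CUN alone and may need a custom table retaining isoleucine at AUA.

Finish by verifying that core genes open with AUG and align end to end with curated homologs.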